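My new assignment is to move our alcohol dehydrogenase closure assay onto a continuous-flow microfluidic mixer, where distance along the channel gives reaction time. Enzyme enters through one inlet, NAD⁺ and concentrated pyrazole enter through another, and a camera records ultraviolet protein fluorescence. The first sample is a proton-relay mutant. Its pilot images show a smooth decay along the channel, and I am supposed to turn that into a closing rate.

Neither faster mixing nor more pyrazole can accelerate proton loss from pyrazole that is already bound. In this mutant, that first-order step might set the decay length. I will run trifluoroethanol and caprate as alternative traps, titrate each along with NAD⁺, convert distance to time, and repeat with wild type. Provided the traps bind after closure, they must share its rate constants. If pyrazole alone lags badly, I will distrust it and globally fit the quickest trap's profiles for a model-dependent closing constant. If all three match, pyrazole can stay.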